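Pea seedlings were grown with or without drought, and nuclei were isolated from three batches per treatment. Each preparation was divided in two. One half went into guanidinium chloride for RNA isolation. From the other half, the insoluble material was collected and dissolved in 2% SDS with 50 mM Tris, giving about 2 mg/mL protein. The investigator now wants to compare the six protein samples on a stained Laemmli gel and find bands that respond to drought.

The right procedure follows from how a band forms. SDS coats proteins with negative charge. In the stacking gel, they are squeezed into a thin zone between fast chloride ions and slow glycine, and the resolving gel then sorts them by size. Sharp, comparable bands thus depend on soluble detergent and on modest, similar salt levels.

Guanidinium chloride in a sample upsets both conditions, since it precipitates dodecyl sulfate and adds a heavy salt load. Even so, usable lanes are possible, probably because enough coated protein enters the gel early. It follows that such samples should be matched at about 3 M and run at 80 V until precipitate has appeared and the dye is in the stacking gel. With the power off, flushing the wells and renewing the buffer then clears solids and excess salt.

Each of those measures depends on guanidinium being in the loaded tube. Here it went only into the halves used for RNA. The protein halves are in SDS and dilute Tris, so both conditions already hold and the standard procedure applies.

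1. Because staining reflects the amount loaded, adjust every sample to 1.5 mg/mL with the same SDS buffer.
2. To supply reductant, density and dye, add 3 µL of reducing 5× Laemmli buffer to 12 µL of sample.
3. To complete unfolding, heat at 95 °C for five minutes, then spin down any debris.
4. Load the resulting 18 µg per lane beside a ladder, alternating treatments so that gel position cannot mimic drought.
5. Run at the usual voltage until the dye nears the bottom, with no pause or buffer change.
6. Stain with Coomassie and compare each band relative to its lane total, looking for changes shared by all three batches.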